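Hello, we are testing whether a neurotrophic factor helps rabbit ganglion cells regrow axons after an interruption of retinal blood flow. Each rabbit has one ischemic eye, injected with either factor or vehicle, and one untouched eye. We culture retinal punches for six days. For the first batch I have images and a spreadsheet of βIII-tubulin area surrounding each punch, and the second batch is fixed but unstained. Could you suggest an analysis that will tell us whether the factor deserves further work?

The most important change is to add GFAP to your staining and base the decision on axon counts. An ischemic retina releases more Müller cells and astrocytes into the culture, and some of them label for βIII-tubulin. Your spreadsheet could therefore show a gain with no additional axons. If the factor alters glial migration, the comparison with vehicle is affected too.

1. Label the second batch for tubulin, GFAP, and nuclei. Photograph the entire rim of punches of equal diameter, and conceal their treatment.
2. Draw a contour 200 µm beyond each rim. Score a crossing only when the fiber is slender, unbroken, tubulin-positive, and GFAP-negative. Glial extensions may reach this contour and often show no nucleus, so neither distance nor shape is enough.
3. Examine confocal sections wherever the labels overlap. Axons often follow glia, and erasing all GFAP pixels would remove the most axons from your ischemic samples.
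4. Record migration separately as GFAP area outside the punch divided by punch area. Also count cells bearing both markers.
5. Average about five to eight attached punches per retina. Take the difference between eyes for each rabbit, then compare those differences between factor and vehicle.
6. Restain the first batch if you can. Divide its tubulin signal into axonal, glial, and uncertain portions, and see whether any benefit holds both with and without the uncertain portion and agrees with the crossings.
7. If restaining fails, make provisional counts of clearly traceable fibers, and describe the old values as tubulin-positive area that may represent axons, glia, or both.

The evidence for this problem is limited and comes from rats, so use your own double-stained images to estimate how much of the area is glial in rabbits. The factor may well promote real growth, although regeneration in the living eye would need its own test.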